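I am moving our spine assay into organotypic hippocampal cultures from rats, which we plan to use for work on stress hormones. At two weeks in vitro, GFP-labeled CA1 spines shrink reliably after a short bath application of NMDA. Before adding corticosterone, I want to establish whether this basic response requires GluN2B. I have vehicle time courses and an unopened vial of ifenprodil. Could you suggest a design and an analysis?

Make conantokin-G your main antagonist. In acute slices from young mice, shrinkage requires agonist binding and the GluN2B cytoplasmic tail, yet proceeds without ion flow. It survives Ro 25-6981 even with about half the current gone. Ifenprodil occupies the same allosteric site, so it could wrongly persuade you that GluN2B is irrelevant. Conantokin-G competes at the GluN2B glutamate site and therefore interferes with the trigger itself.

The conditions below come from acute mouse slices and need verifying in rat cultures, so include the checks.

1. Give sister cultures 2 µM conantokin-G or vehicle for 40 minutes before recording. Keep the treatment in every solution thereafter, including the NMDA solution.
2. Track about 15 spines across several dendritic segments, collecting a stack every 4 minutes for 30 minutes.
3. Apply your established NMDA dose, or 20 µM for 3 minutes, and follow the spines for an hour.
4. Calculate F/F₀, where F is integrated spine fluorescence after background subtraction and correction for overall brightness, and F₀ is its baseline average. Reject runs with more than 7% fitted baseline drift, since the effect is small.
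5. Compare treatments at 50–60 minutes, with each donor rat as a replicate. Plan on eight or nine per group, then adjust for your variance. If the mechanism carries over, the peptide should prevent most of the loss.
6. Add D-APV and MK-801 controls. The first should stop shrinkage and the second should spare it. If MK-801 also stops it, your cultures probably need ion flow, and ifenprodil may be useful after all.
7. If spines still shrink in conantokin-G, test the batch on NMDA receptor field potentials isolated with 0.3 mM magnesium, 1 µM glycine, 20 µM NBQX and 100 µM picrotoxin. Look for roughly two-thirds inhibition, which shows activity but does not prove that structural signaling is blocked.

The peptide also inhibits mixed GluN2A/GluN2B receptors, and its selectivity is not fully mapped, so confirm genetically if you can. Keep imaging as your endpoint, because synaptic depression can weaken while shrinkage continues.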